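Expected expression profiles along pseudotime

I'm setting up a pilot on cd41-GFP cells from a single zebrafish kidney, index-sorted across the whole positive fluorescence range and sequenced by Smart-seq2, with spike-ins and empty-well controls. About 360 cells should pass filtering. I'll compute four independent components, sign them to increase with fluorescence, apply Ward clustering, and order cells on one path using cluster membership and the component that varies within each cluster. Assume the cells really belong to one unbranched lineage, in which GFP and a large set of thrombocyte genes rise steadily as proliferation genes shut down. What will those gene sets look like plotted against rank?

Independent component analysis summarises coordinated variation in expression. When many genes rise together as others fall, that programme dominates the reduced space, and Ward clustering cuts the continuum into consecutive segments. Fluorescence sets the direction, and the component varying within each segment orders its cells.

Could these choices manufacture the order? That would be a risk if the cells branched or if GFP were unrelated to maturity, but you have specified one lineage with steadily rising GFP. With a signal shared by so many genes across 360 cells, another reasonable algorithm would swap neighbours and shift boundaries while recovering the same broad progression.

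Against rank, GFP and thrombocyte genes such as itga2b and gp1bb will therefore rise, while proliferation genes such as pcna and mki67 will fall towards zero. Individual genes will show scatter and dropouts, especially at low expression, and gene-set averages will be much smoother. Rank reflects how many cells you sampled at each stage, so the slopes need not be constant. Expect two opposing, broadly monotonic curves that cross when scaled to the same range.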